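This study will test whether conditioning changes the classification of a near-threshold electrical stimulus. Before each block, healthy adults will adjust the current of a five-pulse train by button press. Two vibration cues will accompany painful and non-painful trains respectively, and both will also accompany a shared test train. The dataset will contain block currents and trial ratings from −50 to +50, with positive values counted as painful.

The natural first analysis would compare each cue's painful proportion with 50%, taking the calibrated threshold at face value. We will avoid this because self-adjusted levels can feel considerably stronger during testing. Even a shortened train at a subthreshold setting may hurt roughly three times in four, whichever cue is present.

Our primary outcome will therefore be each participant's painful proportion with the pain-paired cue minus that with the safe cue.

Before enrollment, we will calibrate to −5 with a neutral vibration and pilot three-pulse tests interleaved unpredictably with conditioning trials. If the average across cues clearly exceeds 50%, we will try two pulses or a −10 target. Evidence for these adjustments is lacking, so a second pilot will check both the test rate and that the painful train remains painful.

We will report current, mean rating and painful proportion for every block. Repeated adjustment will not be assumed to eliminate the bias, nor will higher currents alone be read as habituation. A joint rise in current and ratings will be flagged as possible overcorrection.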